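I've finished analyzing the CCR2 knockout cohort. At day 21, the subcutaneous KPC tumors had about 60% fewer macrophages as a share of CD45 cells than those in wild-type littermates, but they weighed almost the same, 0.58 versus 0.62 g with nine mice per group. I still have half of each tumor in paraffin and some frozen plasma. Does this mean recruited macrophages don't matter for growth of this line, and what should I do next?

Not necessarily. Your result suggests that CCR2-dependent recruitment isn't a major driver of subcutaneous growth through day 21, though nine mice per group could miss a modest effect. Neutrophils often compensate, and the remaining macrophages may suffice. A host gene can also affect growth at one implantation site and not another.

1. Stain the paraffin sections for F4/80 and count cells per mm², because a share of CD45 also falls when other populations expand.
2. Add Ly6G and CD8, and recheck granulocytes in your flow files. If neutrophils rose, measure plasma CXCL1 and G-CSF.
3. Co-stain F4/80 with Ki67 to look for local proliferation.

If neutrophils increased, try CXCR2 inhibition in both genotypes. If plenty of macrophages remain, try anti-CSF1R. Whatever the stains show, report the negative result for this site only. It may or may not hold in the pancreas, so compare both genotypes orthotopically before generalizing to pancreatic cancer.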